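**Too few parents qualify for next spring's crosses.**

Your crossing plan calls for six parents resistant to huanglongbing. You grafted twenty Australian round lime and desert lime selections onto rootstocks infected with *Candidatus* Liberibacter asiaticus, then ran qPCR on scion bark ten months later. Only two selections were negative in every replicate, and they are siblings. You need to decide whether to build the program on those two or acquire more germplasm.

Bark readings like these arise in tissue that is connected to an infected rootstock. Bacteria probably enter the scion continually through the phloem, and the assay detects their DNA whether or not they survive. Even tip bark can be positive, occasionally at susceptible levels, on a plant with negative leaves and budwood that transmits nothing. Neither higher sampling nor a stricter cutoff solves this.

Your eighteen rejects may therefore include good parents. Relabel them as unresolved, and take all twenty through these checks alongside susceptible scions.

1. Verify each rootstock's infection. Begin with Ct 34 or lower as positive, 34–36 as suspect, and over 36 as negative. Infected bark often reads 28–33, so tighter limits exclude valid challenges.
2. Assay midribs and young flush apart from any stem tissue. Start now, because these results matter most, and repeat for two years if possible.
3. Take two 3–5 cm pieces of tip budwood, assay part of each, and graft them onto healthy sweet orange. Avoid bark patches, which often fail. Tip-prune recipients after three months, and assay their leaves at 12 and 24 months.
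4. Where space permits, root cuttings early and assay their leaves ten months later. Rootstock decline can kill a good candidate and is no reason to reject it.
5. Finish by cutting scions to 5 cm above the union, which draws bacteria into the regrowth. Assay new leaves after 30 days.

Exclude selections with reproducible leaf infection or control-like transmission. Choose parents whose leaves, regrowth and recipients stay negative while controls turn positive, counting failed grafts and cuttings as missing. Negative tip stems add confidence, but stem-positive selections remain eligible under monitoring. Only then will you know whether you are short of parents.

These criteria have been tried on a narrow range of material and may miss low-level infection, so check the chosen parents in the field too.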